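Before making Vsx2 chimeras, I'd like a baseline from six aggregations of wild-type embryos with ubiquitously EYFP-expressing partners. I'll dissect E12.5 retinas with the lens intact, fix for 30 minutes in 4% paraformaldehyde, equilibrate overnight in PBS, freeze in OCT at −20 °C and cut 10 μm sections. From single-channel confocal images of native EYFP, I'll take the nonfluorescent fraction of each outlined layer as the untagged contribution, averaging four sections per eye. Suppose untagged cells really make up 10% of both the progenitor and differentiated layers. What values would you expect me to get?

I start with what a dark pixel has to mean. Measuring contribution by nonfluorescent area works on a continuous sheet of intact cells, where everything is either tagged and bright or untagged and dark. Routine cryosections approximate that because the fixed tissue is usually infiltrated with sucrose and frozen quickly.

Here the tissue sits overnight in plain PBS and is frozen slowly at −20 °C. Embryonic retina is soft and watery, and this one is only lightly fixed. OCT supports the outside but does little to protect the interior, so I expect ice crystals to push cells apart and leave holes and tears. In a single EYFP channel, those holes look like untagged cells, and a thin confocal slice offers little overlying fluorescence to conceal them.

How much would matter? If a fraction h of the outlined layer is empty, the measured dark fraction is about 0.1 + 0.9h. Just 11% empty space doubles the apparent contribution, and 30% gives 37%. Damage on that scale is quite plausible, and averaging four sections will preserve the bias.

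I also wonder whether the two layers start out equally solid and bright. The progenitor layer is tightly packed, whereas the thin differentiated layer contains looser cell bodies and axons. It may therefore read darker, although I expect freezing damage to be the larger problem overall.

I would expect values well above 10% in both layers, very roughly 20–40%, possibly with a spurious excess in the differentiated layer. The exact values depend on the damage and threshold. I'd equilibrate through sucrose to 20–30%, freeze rapidly on dry ice or in chilled isopentane, and add a nuclear stain so that only actual cells are scored as EYFP-negative. A fully EYFP retina processed alongside would reveal the remaining false-negative background.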